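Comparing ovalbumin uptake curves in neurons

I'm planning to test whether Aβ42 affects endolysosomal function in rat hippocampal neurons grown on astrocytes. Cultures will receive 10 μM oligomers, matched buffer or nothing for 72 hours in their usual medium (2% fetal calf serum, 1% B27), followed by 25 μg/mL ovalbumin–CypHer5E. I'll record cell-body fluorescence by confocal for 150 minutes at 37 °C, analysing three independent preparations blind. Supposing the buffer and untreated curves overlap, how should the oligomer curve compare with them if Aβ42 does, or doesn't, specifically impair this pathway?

CypHer5E brightens in acidic compartments, so control fluorescence should climb as ovalbumin reaches endosomes and lysosomes. Could three days of any extra protein overload that route? Here, 10 μM Aβ42 is only about 45 μg/mL, while serum and B27 already supply roughly 1–2 mg/mL of protein to every culture. A few percent more is too little to make general overload plausible, and the overlapping controls show that the buffer has no effect.

If Aβ42 specifically impairs uptake, delivery or acidification, the oligomer curve should rise more slowly and be lower at 150 minutes. If it doesn't, all three curves should overlap within the variation between preparations.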